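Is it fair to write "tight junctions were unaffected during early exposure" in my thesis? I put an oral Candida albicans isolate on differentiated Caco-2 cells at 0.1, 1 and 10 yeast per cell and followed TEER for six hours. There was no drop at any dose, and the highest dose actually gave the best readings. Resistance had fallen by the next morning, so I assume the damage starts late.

No, the damage could have begun while your readings looked best. Living yeast, including benign species, tend to lift Caco-2 TEER for about the period you monitored, often more at higher doses. They may add resistance as they settle and multiply, though the mechanism is uncertain. Meanwhile, C. albicans can already be disrupting junctions.

For now, write: "Resistance increased early, as occurs nonspecifically with yeast, and junction status during this period was undetermined." Your overnight decline still counts as evidence of later barrier loss.

To find the onset, repeat the exposure with Lucifer Yellow (1 mg/mL) in the upper chamber. Read the lower chamber at time zero and hourly to seven hours or beyond, using 425 nm excitation and 540 nm emission. Subtract each well's starting signal, divide by the corresponding change in uninfected wells and multiply by 100. Anything reproducibly over 100 indicates leakage.

Detectable leakage lags behind junction changes, so also blot membrane fractions for ZO-1 and occludin at hours two, four and six, and confirm that the cells remain alive.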